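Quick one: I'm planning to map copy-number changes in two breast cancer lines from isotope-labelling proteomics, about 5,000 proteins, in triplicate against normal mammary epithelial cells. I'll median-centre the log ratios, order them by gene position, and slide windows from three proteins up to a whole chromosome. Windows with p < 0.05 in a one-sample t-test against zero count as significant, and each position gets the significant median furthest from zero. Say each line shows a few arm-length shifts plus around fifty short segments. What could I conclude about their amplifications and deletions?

You could call the arm-length shifts probable gains and losses, but the fifty short segments wouldn't establish any focal amplifications or deletions, because chance alone could produce that many.

With 5,000 proteins, you test about 5,000 three-protein windows. At an uncorrected p < 0.05, roughly 250 would pass even if position had no effect. They overlap, but would still leave dozens to a couple of hundred separate segments, before you add the other window sizes. Choosing the median furthest from zero then favours the short, noisy windows. Triplicates won't rescue this, since proteins differ reproducibly between these cells for reasons unrelated to copy number.

An arm averages over roughly a hundred proteins or more, so a consistent shift there is much harder to get by accident, though it is relative to the line's overall ploidy.

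Shuffle the gene positions, rerun the whole procedure many times, and use that to set a false discovery threshold for each window size. Confirm surviving short segments at the DNA level, since co-regulated neighbours can also mimic an amplicon.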